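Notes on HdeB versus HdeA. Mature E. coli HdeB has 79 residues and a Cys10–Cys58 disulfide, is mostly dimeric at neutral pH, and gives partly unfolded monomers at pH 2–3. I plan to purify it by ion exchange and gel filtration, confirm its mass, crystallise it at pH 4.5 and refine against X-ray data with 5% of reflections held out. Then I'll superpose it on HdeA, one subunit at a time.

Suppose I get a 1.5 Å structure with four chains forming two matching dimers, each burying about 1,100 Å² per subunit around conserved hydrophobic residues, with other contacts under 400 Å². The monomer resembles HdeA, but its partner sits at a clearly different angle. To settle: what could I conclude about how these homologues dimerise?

The main thing to weigh is whether the lattice could have selected or distorted the pairing. For that to explain your result, packing would have to impose the same arrangement on two crystallographically independent dimers. It would also have to do so through contacts under 400 Å², against an interface of about 1,100 Å² per subunit built around conserved hydrophobic residues. Packing can nudge subunits by a few degrees, but a clearly different angle reproduced in both copies is very unlikely to arise that way. HdeB is also known to be dimeric in solution, and your crystal offers only one convincing candidate for that dimer.

I also considered whether pH 4.5 might capture an arrangement already on its way to acid dissociation. That is well above the pH 2–3 range where HdeB comes apart, and ordered subunits with an extensive hydrophobic interface argue against it. Protonation may alter some side chains or loops, but there is little reason to expect wholesale repacking. At 1.5 Å, coordinate error is far too small to affect the comparison.

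You could reasonably conclude that HdeA and HdeB share a monomer fold but dimerise in different ways, and that your dimer very probably represents folded HdeB in solution. Report the rotation needed to align the second subunit after superposing the first, use the difference between your two HdeB dimers as a yardstick, and identify the helices and loops forming each interface. Whether this difference explains their different pH responses would remain a hypothesis for mutational work.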